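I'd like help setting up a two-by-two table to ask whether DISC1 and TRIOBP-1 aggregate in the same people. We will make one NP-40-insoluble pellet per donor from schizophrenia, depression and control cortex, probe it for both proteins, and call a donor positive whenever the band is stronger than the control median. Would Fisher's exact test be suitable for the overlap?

The test is suitable, but your TRIOBP-1 calls could be backwards. This protein binds actin, and in some cortex collections patients have roughly half the control amount in mild pellets like yours, while showing a band much more often after stringent washing.

Prepare pellets with 1.6 M sucrose, 1 M NaCl plus DNase, and two 0.5% sarkosyl washes. Verify on tissue known to contain DISC1 aggregates that these survive and actin does not. Then score each protein blind as present or absent, and run Fisher's test on those calls.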